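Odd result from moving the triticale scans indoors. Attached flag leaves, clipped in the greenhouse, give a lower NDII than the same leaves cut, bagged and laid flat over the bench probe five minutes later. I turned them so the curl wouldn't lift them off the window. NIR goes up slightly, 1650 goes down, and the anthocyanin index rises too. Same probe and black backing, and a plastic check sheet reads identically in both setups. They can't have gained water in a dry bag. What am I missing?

You are probably scanning the lower face on the bench, since you turned the leaves to control the curl. In wheat flag leaves, that face tends to reflect more NIR and less near 1650 nm, probably for structural reasons, so NDII rises without any change in water. Its anthocyanin index reads higher too. Triticale may well do the same, and the plastic sheet wouldn't reveal it.

I'd check these in order:

1. Test the leaf face by scanning both sides of five or six cut leaves at a marked spot on the bench. If flipping reproduces the shift, standardize on the face you used in the greenhouse and hold the curl down with a matte black frame.
2. If a gap remains on the same face, suspect contact. Flattening changes the leaf's angle and distance from both window and backing. Compare clipped and laid flat, then use one holder throughout, with the window fully covered.
3. If the mountings agree indoors, check for sunlight leaking around the greenhouse clip by repeating a scan under black cloth.

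You're right about the bag, and five minutes in it should change little. To confirm, scan an attached leaf, cut it without opening the clip, and rescan, then repeat after bagging.

Keep the existing scans, labeled by face and setup. If you must pool them, measure about 20 leaves both ways across your treatments and apply a correction only if the relationship is tight and holds in each, since the face gap can change with watering. You could also try water thickness fitted with the PROSPECT leaf model, if it agrees between faces on those leaves. Otherwise, analyze the sets separately.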